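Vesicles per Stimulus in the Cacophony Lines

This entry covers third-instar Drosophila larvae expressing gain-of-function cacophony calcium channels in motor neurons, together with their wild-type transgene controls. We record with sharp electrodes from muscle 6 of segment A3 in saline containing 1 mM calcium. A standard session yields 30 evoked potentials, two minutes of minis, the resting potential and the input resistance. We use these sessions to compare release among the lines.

1. Save the mean evoked amplitude as V, but do not divide it by mutant minis. They probably include multivesicular events and can remain oversized in tetrodotoxin, BAPTA-AM or zero calcium, undercounting release by roughly 40% even then.
2. Switch to 0.14 mM calcium without tetrodotoxin and **titrate every line to about 80% failures**. Mutants may need 0.1 mM or less. Only when failures dominate are most responses single vesicles.
3. Stimulate well above threshold for about 100 successes, scoring by latency. This prevents missed nerve firing and stray minis from distorting the count.
4. Take q from the center of the first amplitude peak above the failures, since later peaks hold multiple vesicles.
5. Report m = V/[q(1 − V/D)], with D equal to reversal minus resting potential, to allow for nonlinear summation. Recheck resting potential and input resistance, because changes would alter q.
6. Drop calcium further and confirm that the peak stays fixed. Compare it with control minis, but never assume 0.7 mV. The evidence is indirect, and your line could have larger quanta.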